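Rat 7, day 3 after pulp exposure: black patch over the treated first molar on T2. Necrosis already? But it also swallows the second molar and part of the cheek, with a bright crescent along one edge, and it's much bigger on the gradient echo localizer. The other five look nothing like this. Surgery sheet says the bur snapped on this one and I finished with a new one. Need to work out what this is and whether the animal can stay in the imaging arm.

This is almost certainly a susceptibility artifact from a fragment of the snapped bur. Necrosis wouldn't produce a void spanning two teeth and the cheek, while the bright crescent and blooming on gradient echo are typical of metal. The scan says nothing about the pulp underneath.

First I'll get a dental radiograph or micro-CT and check the broken bur, if it was kept, to see how much is missing. Rat 7 stays out of the magnet meanwhile, since steel or carbide fragments can be magnetic and could shift. Under anesthesia, I'll inspect the cavity, gingiva and cheek with the microscope, lift out anything accessible, irrigate well and repeat the localizer. Debris too small to see on X-ray can still leave a void.

If the artifact clears the treated tooth, the rat can stay, with day 3 marked missing and the extra procedure logged. If it persists, or removal would mean drilling and changing the pulp injury, I'll drop it from MRI as a technical exclusion. Higher bandwidth and thinner spin echo slices are unlikely to rescue pulp that close. It can still provide histology if it is comfortable, eating and comparably injured, though the fragment must come out before sectioning.

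For future surgeries, I'll use a fresh bur per animal and radiograph after any breakage.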